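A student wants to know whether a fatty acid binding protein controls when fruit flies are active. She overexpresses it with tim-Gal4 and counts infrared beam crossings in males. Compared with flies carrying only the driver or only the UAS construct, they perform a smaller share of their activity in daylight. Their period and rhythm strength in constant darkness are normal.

Just one of her three genotypes makes a Gal4-driven protein.

**Question 1. Why does that matter when the clock runs normally?**

Her comparison mixes this protein's function with the burden of producing it. Unrelated proteins under tim-Gal4 can also alter day/night activity while leaving period and rhythm strength intact. Parental controls cannot expose this, however many flies she tests.

**Question 2. What should she run next?**

She should drive her protein, lacZ and luciferase in parallel, alongside all four outcrossed parents, matching background, copy number and preferably vector and insertion site. About 32 flies per genotype need five light-dark days and at least four in darkness. For each condition, she examines each fly's mean day activity D, mean night activity N and (D − N)/(D + N).

**Question 3. Which outcome supports her hypothesis?**

Her protein must differ consistently from both driven reporters and its parents, using ANOVA with Tukey's test, without UAS-only differences explaining the gap. If the reporters shift equally, she reports no evidence of a specific effect.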